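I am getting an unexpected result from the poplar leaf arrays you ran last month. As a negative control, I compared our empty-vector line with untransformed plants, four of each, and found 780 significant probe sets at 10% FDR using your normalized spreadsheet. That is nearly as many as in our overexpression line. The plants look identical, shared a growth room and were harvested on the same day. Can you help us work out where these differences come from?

I would first check for intensity-dependent skew, which can survive normalization and make hundreds of unchanged genes significant. Plot the difference between group mean log2 values (M) against their average (A). If the cloud bends away from zero and your hits follow it, we'll subtract per-array lowess curves fitted to genes with stable ranks across all arrays, then retest both comparisons. Hits that vanish are suspect.

Next is a batch effect, if the groups were extracted, labeled or hybridized separately. Then come harvest order and shelf position, as a few hours can shift hundreds of leaf genes. The line could also really differ through tissue culture history, insertion site or marker expression.

Send us your harvest, extraction and propagation records, and we'll compare them and our processing dates with a PCA and raw array QC, checking for swaps too. Clustering by batch suggests processing, clock genes suggest timing, and changes shared by both transgenic lines suggest transformation or something unusual about the untransformed samples.

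We can model batch unless it coincides with genotype. If it does, rerun with groups interleaved. Meanwhile, compare your overexpressor against the empty vector, and confirm key genes by qPCR in independent lines.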